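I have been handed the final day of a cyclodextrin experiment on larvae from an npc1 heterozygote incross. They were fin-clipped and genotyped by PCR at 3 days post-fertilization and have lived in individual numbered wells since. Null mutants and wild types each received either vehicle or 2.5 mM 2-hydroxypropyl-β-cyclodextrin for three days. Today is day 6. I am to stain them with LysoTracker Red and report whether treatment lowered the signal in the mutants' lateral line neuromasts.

My first thought is whether the dye has to tell me who is a mutant. That is troublesome at day 3, when freshly stained mutants are only a little brighter than their siblings. Picking them then requires about two hours in clean water, so that the siblings' olfactory placodes fade. Otherwise, normal fish slip in and pass for rescues.

These larvae already have PCR genotypes tied to their wells. Brightness decides nobody's group, so that error cannot arise, and I have no sorting washout to add. I will do the ordinary readout.

1. I will code the wells so that I measure blind, keeping every larva separate throughout.
2. I will rinse twice in egg water and stain for an hour in the dark with 1 µM LysoTracker Red, diluted 1:1000 from the 1 mM stock. Each staggered batch will contain all four groups, so that handling is comparable.
3. I will rinse three times, anesthetize in 0.16 mg/ml tricaine and lay each larva on its side.
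4. I will image the same neuromasts in every fish, at a consistent time after staining, with fixed settings that avoid saturation.
5. I will subtract local background and average the neuromasts to get one value per larva.
6. I will decode the wells and compare the vehicle groups first. Mutants should be roughly one and a half times as bright as wild types. If there is no gap, I need to check the assay before judging treatment.
7. I will report the difference between treated and vehicle mutants with a confidence interval, showing both wild-type groups alongside.

A drop toward the wild-type level would answer today's question. My conclusion will cover neuromasts only, since they sit directly in the drug solution and cannot tell me whether the liver or survival benefits.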